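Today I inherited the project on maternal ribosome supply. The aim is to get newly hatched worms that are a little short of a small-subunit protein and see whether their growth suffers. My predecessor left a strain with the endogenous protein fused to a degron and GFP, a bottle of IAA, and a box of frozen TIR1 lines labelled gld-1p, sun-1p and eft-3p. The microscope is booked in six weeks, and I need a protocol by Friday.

Ordinarily I would thaw any germline line and raise the auxin until something happened, but no dose series can rescue an unsuitable driver. With gld-1p, even 1 mM throughout the mother's life can leave her hatchlings at normal levels. Perhaps late oogenesis replaces what the distal germline loses, though nobody has settled that. The eft-3p line works but also depletes the mother's soma.

So I will use sun-1p, which is active in both germline and early embryo. Once tag and driver are homozygous, L4 mothers go onto 250 µM IAA for 24 hours at 25°C, with untreated siblings as controls. The driver ranking comes from a single protein, so I will check mine by dividing background-subtracted GFP by body area at hatching. A fall of 10-15% counts as success, and only then will I fine-tune the dose.

I will film larvae without auxin and fit the slope of ln(volume) over hours 2.5-6. Protein and growth largely catch up during L1, so a later size measurement could hide the slowdown.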